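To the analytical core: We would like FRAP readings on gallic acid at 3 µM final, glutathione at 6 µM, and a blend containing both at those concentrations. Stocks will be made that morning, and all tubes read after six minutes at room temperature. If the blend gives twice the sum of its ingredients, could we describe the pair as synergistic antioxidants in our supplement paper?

The usual objection to a synergy claim is unmatched doses, but your concentrations are the same alone and blended.

Our concern is that the ingredients will meet in the presence of a reactive detection reagent. A test that works by chemically changing its sample makes intermediates, and a second ingredient may respond to those. The apparent cooperation can then belong to the test itself.

Here the iron reagent oxidises gallic acid with a thiol standing by. A thiol that gives almost no FRAP colour alone can roughly double a phenol's signal at twofold excess, and some pairs approach fivefold. Recycling of the phenol or addition to its quinone may be responsible, though neither is proven. Nor would exceeding a recycling calculation rescue the claim, because one or two extra electrons per thiol tends to underestimate the bias. Your supposed doubling would therefore establish nothing about biological synergy.

We suggest ordering CUPRAC on the same three solutions. We would combine 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate with 2 mL of diluted sample, and read at 450 nm after 30 minutes. Expect the blend to fall within about 5% of the sum, and report that value as its total capacity.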